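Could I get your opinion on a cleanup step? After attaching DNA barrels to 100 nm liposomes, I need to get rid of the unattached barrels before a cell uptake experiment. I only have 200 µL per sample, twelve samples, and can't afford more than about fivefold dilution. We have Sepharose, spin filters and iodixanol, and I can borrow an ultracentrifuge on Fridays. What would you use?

I'd float them through iodixanol. Liposomes rise while free barrels stay near the bottom, and you can recover each sample in 200 to 400 µL, well within your limit.

Mix each sample with 200 µL of 60% iodixanol to give 30%, then overlay with 20%, 10% and finally plain buffer, filling the tube as its maker requires. Keep your usual salt and magnesium throughout, including in the bottom layer, so the barrels stay folded. Spin at about 150,000 to 200,000 g for three hours at 4 °C in a small swinging bucket rotor, with gentle braking. Six buckets means two runs, so book the whole day.

Try one spare sample and a barrels-only control first, collecting fractions from the top and checking them on agarose with a little SDS. Heavily coated liposomes band lower than bare ones, and a trace of fluorescent lipid makes them easier to find. Before dosing cells, normalise for recovery and match the residual iodixanol in your controls. Samples should keep in the fridge until Monday, but check one by DLS.

If Fridays are too restrictive, use Sepharose CL-2B, provided free barrels elute clearly after liposomes in a trial run. Large barrels may overlap, and dilution will be near your limit. I'd skip the spin filters, which will probably retain both.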